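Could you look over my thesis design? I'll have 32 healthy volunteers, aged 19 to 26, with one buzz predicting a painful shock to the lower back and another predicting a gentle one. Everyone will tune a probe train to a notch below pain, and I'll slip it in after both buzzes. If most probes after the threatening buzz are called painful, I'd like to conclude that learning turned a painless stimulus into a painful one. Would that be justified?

No. With this setup, expect about three quarters of probes to be called painful, with a majority after either buzz, so you can't assume the probe is painless at test. Base your claim about learning on each volunteer's difference between buzzes, using identical probes.

Before recruiting, pilot the finished task, with the computer delivering probes among the conditioning shocks. Look for roughly 50% painful across buzzes in every block. If it's much higher, try two pulses or a lower tuning target, and pilot again, as neither is assured. Start once you're near half.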